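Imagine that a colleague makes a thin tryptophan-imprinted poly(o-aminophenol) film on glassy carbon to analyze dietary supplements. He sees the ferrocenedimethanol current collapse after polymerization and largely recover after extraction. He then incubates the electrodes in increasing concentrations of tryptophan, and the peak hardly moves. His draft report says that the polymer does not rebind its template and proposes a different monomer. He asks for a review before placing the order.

The report's conclusion goes beyond its evidence. A steady peak could mean that nothing binds, or that ferrocenedimethanol fails to register what does. A thin imprinted layer can block a probe before extraction and afterwards let it react almost freely, even when analyte rebinds, while another probe responds clearly. The initial collapse supports deposition, but it cannot distinguish these two readings.

He can find out whether the probe is at fault as follows.

1. He should prepare fresh imprinted electrodes and a matching set polymerized without tryptophan, and put both through the same treatments.
2. He should record cyclic voltammograms in ferricyanide, hexaammineruthenium and ferrocenedimethanol at the bare, coated and extracted stages, rinsing between solutions. No candidate should be excluded on account of its charge.
3. He should look at what extraction does across all three. Full recovery of every bare current calls for milder extraction. If everything remains blocked, fewer growth cycles or more extraction time is the first thing to try.
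4. He should incubate both sets with tryptophan, give parallel electrodes the same incubation without it, and scan again.
5. He should calculate the fractional loss, S = (I₀ − I)/I₀, taking I₀ from the extracted electrode and I from that electrode after incubation.
6. He should retain the probe whose imprinted response is most clearly greater than both the non-imprinted response and the tryptophan-free response. This comparison matters most, as even a dramatic ferricyanide drop says nothing for imprinting if the controls match it.
7. With that probe, he should plot S against log concentration for imprinted and non-imprinted films and compare the slopes.

For now, the report should say only that ferrocenedimethanol shows little response to incubation. He should hold the order, compare the probes, and rework the film if none separates it from the controls.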